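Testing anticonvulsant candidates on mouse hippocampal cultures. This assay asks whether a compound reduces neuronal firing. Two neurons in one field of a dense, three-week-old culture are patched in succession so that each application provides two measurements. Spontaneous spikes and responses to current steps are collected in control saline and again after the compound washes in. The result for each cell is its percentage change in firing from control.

1. Approach both cells at the minimum pressure needed for a clean tip. Fluid flow and indentation open mechanosensitive channels, producing a calcium plateau that spreads to neighbors. Low pressure weakens it, but neither zero pressure nor a saline-filled pipette abolishes it.
2. Monitor the first cell while placing the second electrode. A depolarization lasting tens of seconds suggests that it was recruited.
3. **Collect no control data until 10 minutes after the final seal or attempt.** Five minutes is the lower limit, and cell-attached counts must wait too. Recruited cells can briefly give roughly a quarter more evoked spikes, so their recovery during wash-in would make an inactive compound look inhibitory. Constant input resistance and capacitance do not show that this has passed.
4. Acquire spontaneous firing before current steps, on the same schedule for compound and vehicle, so that timing cannot explain a difference.
5. Validate the interval before screening, because it comes from rat cortical cultures at room temperature and may differ here. Without drug, test the recovered first cell before the second approach and about 2, 5 and 10 minutes after sealing. Assess recruited cells on their own, since unaffected cells dilute the change. Accept the interval once threshold and gain are back at baseline and spontaneous firing is steady.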